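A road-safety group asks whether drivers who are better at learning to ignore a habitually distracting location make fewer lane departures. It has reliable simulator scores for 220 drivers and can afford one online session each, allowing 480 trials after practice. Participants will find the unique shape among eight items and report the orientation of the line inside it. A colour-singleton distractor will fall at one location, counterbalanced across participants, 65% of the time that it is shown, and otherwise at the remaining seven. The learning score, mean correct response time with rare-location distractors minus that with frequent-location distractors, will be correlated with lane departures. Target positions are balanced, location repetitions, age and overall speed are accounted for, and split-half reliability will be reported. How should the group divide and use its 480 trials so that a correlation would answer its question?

The learning score uses only trials with a distractor, so it seems efficient to show one on all 480. That gives 312 frequent and 168 rare trials. If we suppose that response times vary within a person with a standard deviation of 200 milliseconds, the score has a standard error of about 19 milliseconds. True differences between drivers may be no larger than that, so trials are precious.

But consider what the score measures. Imagine one driver who loses 200 milliseconds to a distractor and another who loses 60. Each learns to halve that cost at the frequent location. Their scores are 100 and 30, although they have learned to remove the same share of the interference. If distractible people also leave their lanes more often, better learning could appear to predict worse driving, or a real benefit could be cancelled out.

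The existing controls deal with other problems. Balanced targets remove any advantage from learning where targets appear, counterbalancing spreads out location preferences, and accounting for repetitions removes immediate priming. Adjusting for overall speed does not help much here, because equally fast people can differ in distractibility. Even high split-half reliability would not help, since the score could be reliably measuring the wrong trait.

The group therefore needs to measure distractibility, which requires trials without a distractor. It could scatter these through the session and subtract them from the rare-location trials. However, that measure would share noise with the learning score, and would itself be shaped by learning. A separate block before the bias begins avoids both problems. Giving it a third of the session raises the learning score's standard error only from about 19 to 23 milliseconds in our example.

The group should therefore run 160 unbiased trials first, mixing 80 without a distractor and 80 with one spread equally over the eight locations. It should follow these with 320 distractor trials, 208 frequent and 112 rare, and relate lane departures to the learning score with baseline distractor cost in the model. Both measures will be noisy, so the model should use their split halves to allow for measurement error. I am confident that the baseline is needed, though less sure that this exact split is best.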